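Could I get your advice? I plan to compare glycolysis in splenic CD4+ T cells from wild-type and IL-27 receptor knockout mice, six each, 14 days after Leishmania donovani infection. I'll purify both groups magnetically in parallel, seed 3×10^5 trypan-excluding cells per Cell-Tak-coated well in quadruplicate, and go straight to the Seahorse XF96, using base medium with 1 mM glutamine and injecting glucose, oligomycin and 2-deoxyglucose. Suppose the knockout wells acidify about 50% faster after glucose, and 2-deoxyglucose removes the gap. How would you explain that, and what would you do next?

My first thought is whether the wells really hold equal numbers of live cells, since cells from differently inflamed spleens could survive isolation unequally. But counting trypan-excluding cells after purification corrects for those losses. To produce a 50% gap, about a third more of the wild-type cells would have to die or detach after counting. That seems unlikely with parallel handling and an immediate assay, and a glance at the wells would reveal major detachment.

Could the acid come from something other than glycolysis? Respiratory CO2 contributes, but a gap that appears with glucose and disappears with 2-deoxyglucose most likely reflects lactate production. Its persistence after oligomycin would reinforce that.

What I don't expect to match is the mixture of cells. IL-27 restrains Th1 responses and promotes IL-10, so knockout spleens should contain more activated effectors, which can be several times more glycolytic than naive cells. That could supply much of the gap, and it would be part of the biological effect.

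I would therefore read this as genuinely higher glycolysis per average CD4+ T cell, most likely because losing IL-27 signalling permits a stronger Th1 response. Next I would stain the purified cells for CD44, CD62L, T-bet, IFN-γ and IL-10, then repeat the assay on sorted, matched effectors to see whether each is also more glycolytic. Mixed bone marrow chimeras would test whether the effect is cell-intrinsic under the same parasite burden, and partial glycolytic inhibition would test whether the extra IFN-γ expected in knockouts depends on it.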